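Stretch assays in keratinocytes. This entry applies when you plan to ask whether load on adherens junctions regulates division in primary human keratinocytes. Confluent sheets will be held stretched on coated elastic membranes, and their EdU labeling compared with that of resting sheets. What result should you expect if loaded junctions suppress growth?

Calling unchanged labeling "no junctional effect" could be wrong. In A431 carcinoma cells, stretch produces a clear junction-dependent drop only with focal adhesion kinase (FAK) inhibited. Labs' results vary, so treat this as a risk to check in keratinocytes.

1. Run static and stretched pairs with vehicle and with FAK inhibitor, because stretch-activated FAK may hide a drop.
2. Dose before and throughout stretch, verifying blockade so that a negative is interpretable.
3. Compare stretched-to-static labeling ratios, since a lower one with inhibitor fits masking.
4. To establish junction dependence, repeat under inhibition with α-catenin and control knockdowns.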